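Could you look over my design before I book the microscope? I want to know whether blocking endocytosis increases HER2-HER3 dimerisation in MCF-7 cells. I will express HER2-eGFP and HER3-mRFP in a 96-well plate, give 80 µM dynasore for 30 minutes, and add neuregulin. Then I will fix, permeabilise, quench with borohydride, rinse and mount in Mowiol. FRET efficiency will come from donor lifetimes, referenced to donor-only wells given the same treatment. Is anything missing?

Yes, you need a pilot to see how much light dynasore contributes. It emits in both your channels and can survive that whole protocol, ending up throughout the Mowiol. An eGFP lifetime near 2 ns can then read around 0.7 ns, which looks like enormous FRET. Your matched wells cannot reliably correct this, since the drug's share depends on each cell's brightness. How far this varies between protocols is not established.

1. Mount empty wells, untransfected cells and HER2-eGFP cells, each with dynasore or DMSO. Use your planned settings and imaging delay.
2. Look for haze between cells in the raw images and for shortened donor-only lifetimes.
3. Divide the extra counts in treated untransfected cells by total counts in expressing cells. A share of just 15% at 0.7 ns would imitate 10% FRET.
4. Unless the bias is well below your expected effect, switch to dominant-negative dynamin, and verify that internalisation stops.
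5. On the final plate, include donor-only wells in every row and measure acceptor anisotropy with polarised donor excitation. True transfer lowers it, whereas immobilised drug tends to raise it.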